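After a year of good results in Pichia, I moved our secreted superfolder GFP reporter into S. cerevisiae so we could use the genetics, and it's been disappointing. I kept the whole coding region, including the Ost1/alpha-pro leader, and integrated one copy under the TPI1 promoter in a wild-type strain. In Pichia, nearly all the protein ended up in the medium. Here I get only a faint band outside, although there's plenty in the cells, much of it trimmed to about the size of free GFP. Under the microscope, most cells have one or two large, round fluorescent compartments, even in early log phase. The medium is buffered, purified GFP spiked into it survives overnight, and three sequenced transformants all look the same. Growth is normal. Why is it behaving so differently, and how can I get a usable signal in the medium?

Your GFP is most likely being diverted from the Golgi to the vacuole by the sorting receptor Vps10, and your leader's pro region probably makes this worse. The large round compartments fit vacuoles, and the trimmed product fits vacuolar proteases removing everything but the resistant GFP barrel, although normal Kex2 processing gives a similar size. Pichia sends very little of this GFP to the vacuole, so the hybrid leader works well there. ER entry and exit look fine, since ER retention would give a nuclear ring and cortical signal, and failed translocation would give diffuse cytosolic fluorescence.

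I would fuse the Ost1 signal directly to GFP, keeping the signal peptidase site and dropping the pro region, Kex2 site and spacer. The pro region mainly helps this GFP enter the ER behind the posttranslational alpha-factor signal, a problem that cotranslational Ost1 already solves. Why it increases loss through Vps10 is unclear, and leader rankings vary between labs and proteins, so test both constructs side by side.

Vps10 captures some of the direct fusion too, so delete VPS10 in parallel. First, confirm the location with a 15 minute FM4-64 pulse and an hour's chase, which should put a red ring around the green. Then compare both leaders in parent and mutant by microscopy and by blotting equal culture equivalents of cells and medium. Expect dimmer vacuoles and more GFP outside, with the deletion helping the hybrid most. Probing for Pgk1 will show whether the gain is just lysis.

The deletion also causes secretion of carboxypeptidase Y and some other vacuolar proteases, so repeat your spike test in the mutant's medium. If degradation appears, harvest earlier or also delete PEP4. Deleting PEP4 alone is unlikely to help, because it changes degradation rather than sorting. If your genetics needs normal vacuolar sorting, remove only domain 1 of Vps10, which reduces GFP capture while largely preserving hydrolase sorting. Confirm that carboxypeptidase Y stays intracellular.

If vacuoles stay bright without Vps10, the next suspect is Vps10-independent sorting, so try growing at 25 °C. Uptake after secretion is much less likely, and an end3 mutant would test it.

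Even with sorting fixed, expect less than from dense Pichia cultures. Use low-fluorescence synthetic medium near pH 6.5 and concentrate tenfold if needed. Save stronger promoters until then, and if you mainly need a sensitive secretion readout, secreted NanoLuc is a good fallback.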